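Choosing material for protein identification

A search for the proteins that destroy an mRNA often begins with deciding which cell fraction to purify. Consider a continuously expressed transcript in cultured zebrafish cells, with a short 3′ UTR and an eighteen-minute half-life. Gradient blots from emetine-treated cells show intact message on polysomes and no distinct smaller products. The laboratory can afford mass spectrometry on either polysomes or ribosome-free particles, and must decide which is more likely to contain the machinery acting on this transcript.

These blots cannot settle the choice, because ongoing transcription keeps intact RNA dominant over decay intermediates. First enrich the intermediates by giving actinomycin D at 5 µg/mL for one half-life, sacrificing about half the intact message. Then add emetine at 100 µg/mL for ten minutes, fractionate, and probe both ends of the coding region. Shortened polysomal RNAs carrying only the 3′ signal favor purifying polysomes, although their absence does not exclude decay there. Since the timing is little tested, compare a shorter shutoff and emetine alone before committing.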